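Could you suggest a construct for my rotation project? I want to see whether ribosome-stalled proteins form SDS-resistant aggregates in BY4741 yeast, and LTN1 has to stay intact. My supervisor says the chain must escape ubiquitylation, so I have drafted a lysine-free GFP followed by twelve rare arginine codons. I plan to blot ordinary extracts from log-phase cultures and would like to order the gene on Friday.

Change the design before ordering. Removing lysines permits Rqc2's alanine-threonine (CAT) tailing, but lysine-free GFP accumulates poorly, and your reporter is likely to show no aggregates in plain extracts. Use an HA-tagged Protein A ZZ domain with every lysine changed to arginine, followed in frame by a hammerhead ribozyme and GFP, with no intervening stop. Check that the carrier stays abundant by comparing stop-codon versions with and without lysines. Then blot gently cleared lysate, including the stacking gel. Keep carrier and ribozyme together, because their separate contributions are unknown.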